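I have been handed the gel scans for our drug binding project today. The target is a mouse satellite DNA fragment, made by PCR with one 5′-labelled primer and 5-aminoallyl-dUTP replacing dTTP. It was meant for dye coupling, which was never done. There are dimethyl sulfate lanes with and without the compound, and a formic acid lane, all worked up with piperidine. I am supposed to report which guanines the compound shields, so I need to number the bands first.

I cannot treat aminoallyl-dU as a silent thymine, because it gives cleavage bands in both reactions. I will mark those positions X, then match the acid lane to A+G+X and the dimethyl sulfate lanes to G+X. Otherwise, each X I climbed past would move my footprint another guanine toward the 3′ end. Only true guanines will get protection scores. This behaviour has been seen in just one aptamer, so if the pattern is unclear I will remake the fragment with dTTP and see whether the suspected X bands disappear.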